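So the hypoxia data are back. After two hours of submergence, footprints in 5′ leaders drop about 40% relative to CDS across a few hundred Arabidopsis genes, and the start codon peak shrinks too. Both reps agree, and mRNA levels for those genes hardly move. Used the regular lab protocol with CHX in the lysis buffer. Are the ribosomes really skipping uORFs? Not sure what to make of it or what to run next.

Probably not, or at least these data don't show it yet. My best bet is the general fall in initiation that comes with hypoxia. Fewer ribosomes sitting at start codons would shrink both the main start peak and the leader signal, since short uORFs are mostly start and stop peak. Skipping alone should send more ribosomes to the main start. Steady mRNA levels don't separate these explanations.

Next likeliest is a harvest or lysis effect. CHX blocks elongation but allows initiation, so ribosomes can accumulate at starts in a warming lysate, perhaps more in the energy-rich controls. Both reps would share that bias. Slower elongation under stress could also lower the ratio by raising CDS occupancy.

Check your gel cut too. Even with CHX, ribosomes with a vacant A-site leave short footprints, about 21 to 25 nt, which a 27 to 36 nt cut discards. They can be enriched at starts and possibly in leaders, so if hypoxia raises their share there, you'd lose signal without losing ribosomes. Their share varies between labs and is usually small, so this needs checking in your own samples.

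I'll start with the existing reads, checking that length distributions match, then recounting without the first 25 and last 5 CDS codons. I'll split leaders into uORF starts, uORF bodies and everything else, and compare my hits with expression-matched genes that have translated uORFs. A similar drop everywhere, concentrated at starts, points to a global effect. Loss across particular uORF bodies, with maintained or increased CDS occupancy, makes skipping worth pursuing.

At the bench, I'll run polysome gradients on control, two-hour submerged and one-hour reoxygenated seedlings, in triplicate. An initiation block should shift polysomes into 80S and largely reverse on recovery. Submerged tissue needs freezing within seconds, because reoxygenation quickly restarts translation, and controls need the same light conditions. If I remake libraries, I'll split the powder for lysis with and without CHX, and add a foreign lysate spike-in per tissue mass, since ordinary normalization hides global repression. I'll also cut about 20 to 38 nt and see whether the drop survives with short and long footprints combined.

For three to five surviving candidates, the direct test is a luciferase reporter with the native leader versus a uORF start mutant, normalized to reporter mRNA. Skipping predicts that the mutant's advantage narrows under hypoxia. Luciferase needs oxygen, so I'll assay extracts, falling back on reporter polysome qPCR if existing protein masks a two-hour change.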